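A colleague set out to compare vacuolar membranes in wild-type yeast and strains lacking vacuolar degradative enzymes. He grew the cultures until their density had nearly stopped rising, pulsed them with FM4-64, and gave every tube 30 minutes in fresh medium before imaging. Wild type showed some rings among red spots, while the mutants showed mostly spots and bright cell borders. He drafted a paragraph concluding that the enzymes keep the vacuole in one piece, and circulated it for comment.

The cultures had nearly stopped growing, yet the chase was one meant for log phase. FM4-64 moves from the cell surface through endosomes to the vacuole, and in early stationary phase wild type should be given about 3 hours. Cells lacking Pep4 or Atg15 are slower again and often remain partly labelled at that point. His spots may therefore be undelivered dye, as the bright borders suggest. Treating every tube alike did not make the labelling equivalent.

He should repeat the work with a chase established for each strain.

1. Choose the culture age for imaging from growth curves and schedule backwards. About 32 hours after dilution to OD600 0.2 is workable in synthetic glucose medium with casamino acids at 30 °C.
2. Prepare cell-free spent medium from each culture for the pulse, washes and chase. This is a precaution, as fresh medium can inhibit internalization of vacuolar membrane proteins.
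3. Apply 2 µM dye for 5 minutes and wash it out.
4. Chase wild type for about 3 hours at 30 °C, and sample each mutant at 3, 4 and 5 hours.
5. Score the fractions with clear rims and with surface or punctate signal, verifying rims by transmitted light. Keep the shortest dependable chase for each strain.
6. Offset the pulses so that imaging falls at one culture age, because membrane protein turnover continues throughout. Include wild type at the longer chase too.
7. Where labelling remains incomplete, report that fraction and find the vacuole by transmitted light or an independent marker. Validate any protein marker, since many integral vacuolar membrane proteins enter the lumen at this stage.

The support for these delays is thin and qualitative, and their cause is unknown. Three hours is a working figure that may shift with medium and background, and longer chases may not clean up the mutants. His own pilot must settle the timing before he claims fragmentation.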